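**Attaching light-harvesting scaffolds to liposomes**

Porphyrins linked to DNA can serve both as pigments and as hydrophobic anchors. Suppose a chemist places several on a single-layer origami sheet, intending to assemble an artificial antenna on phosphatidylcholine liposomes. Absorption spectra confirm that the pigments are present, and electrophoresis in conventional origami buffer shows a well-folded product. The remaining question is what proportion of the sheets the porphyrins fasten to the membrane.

Liposomes retard bound sheets in agarose, but this reports anchoring only if bare DNA does not bind. The magnesium in conventional buffers undermines that condition by joining DNA to the headgroups. Extra NaCl in the mixture offers uncertain protection, as it spreads away once the sample meets magnesium-containing running buffer.

Magnesium is therefore excluded from the entire assay. Wash the sheets five times on a 100 kDa filter with 50 mM HEPES, 500 mM NaCl, pH 7.6, letting sodium take over their stabilization. Form the liposomes in this buffer, and incubate a fixed amount of origami with up to 500 µM lipid. Use magnesium-free 0.5× TAE for both the 1.5% gel and the tank, and apply about 65 V for 90 minutes with ice-water cooling. The fractional loss of the free band, relative to a lane without liposomes, gives the proportion associated, although it cannot establish insertion.

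Support for this procedure is qualitative and varies by laboratory. Confirm by imaging that the sheets survive, and require porphyrin-free sheets to migrate unchanged at the highest lipid level.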